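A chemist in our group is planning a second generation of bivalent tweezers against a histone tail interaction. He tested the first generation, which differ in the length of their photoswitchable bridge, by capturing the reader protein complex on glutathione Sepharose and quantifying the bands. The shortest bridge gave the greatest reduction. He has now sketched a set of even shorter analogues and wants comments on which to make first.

Reading linker preferences from pull-down bands is customary, but tweezers can bind the resin itself and so mask their activity. His trend might describe stickiness, misdirecting the entire synthesis. Bait-free beads with prey and compound would test this.

He should first rebuild the trend using solution anisotropy. Let fluorescent tail peptide meet each analogue at one concentration, around 20 µM, before any reader protein, since displacement afterwards can fail. Titrate the reader without diluting either component, fit apparent KD, and divide by the compound-free value. Only clearly separated, repeatable shifts should guide bridge length.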